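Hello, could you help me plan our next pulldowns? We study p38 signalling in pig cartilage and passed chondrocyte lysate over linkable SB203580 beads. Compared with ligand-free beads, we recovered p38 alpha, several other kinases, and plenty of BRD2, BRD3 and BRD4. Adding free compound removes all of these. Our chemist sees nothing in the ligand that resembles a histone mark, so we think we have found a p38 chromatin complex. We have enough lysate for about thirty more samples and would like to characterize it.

Spend that lysate on finding out whether the BRD proteins bind your ligand themselves. They are enriched as a family by chemically unrelated kinase-inhibitor beads, including VI16743 and your own SB203580 derivative. Their acetyl-lysine pockets can accommodate inhibitors with no familiar mimic, and losing them to free compound is expected whether they are targets or partners.

1. For now, record each as a putative direct binder, probably through its bromodomains, with indirect capture still possible. Your ligand's record consists of enrichment only, so it needs testing.

2. Divide the samples among vehicle, ligand-free beads and three separate dose series: free ligand, the BET inhibitor JQ1, and a selective p38 inhibitor from another chemical class.

3. Quantify p38 and all three BRD proteins at every dose.

4. Conclude in favor of direct binding if JQ1 displaces them and they remain when p38 is competed away. Pursue the complex if their curves follow p38 under the selective inhibitor.

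5. If binding looks direct, confirm the site with tagged human BRD4 carrying Y97A, Y390A or both, alongside wild type.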